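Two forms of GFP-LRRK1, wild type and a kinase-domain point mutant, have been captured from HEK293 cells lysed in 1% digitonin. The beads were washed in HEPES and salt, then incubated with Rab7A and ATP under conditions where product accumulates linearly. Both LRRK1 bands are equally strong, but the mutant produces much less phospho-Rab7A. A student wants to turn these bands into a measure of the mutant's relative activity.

The fraction of substrate phosphorylated is proportional to enzyme amount multiplied by activity per molecule and time. With time fixed, specific activity therefore follows as (phospho-Rab7A / total Rab7A) / LRRK1 signal.

Exposure to 1% Triton X-100 would introduce a hidden loss factor, reducing activity while sparing recovery. These samples never met Triton, and digitonin, like 0.3% CHAPS, keeps LRRK1 nearer recombinant activity. Its roughly halved extraction of cellular Rab7A matters for lysate blots, but this substrate was added.

Divide the mutant's specific activity by wild type's, and read the shortfall as reduced kinase activity.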